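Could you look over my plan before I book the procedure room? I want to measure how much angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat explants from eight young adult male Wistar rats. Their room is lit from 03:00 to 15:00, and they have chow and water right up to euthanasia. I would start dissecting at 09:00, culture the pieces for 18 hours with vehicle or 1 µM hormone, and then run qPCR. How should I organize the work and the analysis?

Book the room for 09:00. A morning start can cause trouble when it falls near lights-on or follows a fast, because the fat is then low in phospholipase C β4, which carries the hormone's inhibitory signal. Your lights come on at 03:00, so your rats will be fed and six hours into their light phase, when this depot is expected to respond. You can proceed as you intended.

1. Begin euthanasia at 09:00, dissect promptly, and take the remaining animals in close succession, noting each time.
2. Divide each rat's perirenal fat between vehicle and 1 µM angiotensin II, so that every animal supplies its own control.
3. Give all pieces the same preincubation, if you use one, followed by the full 18 hours of treatment.
4. Subtract the reference-gene Ct from the LPL Ct to get ΔCt. Within each rat, subtract vehicle ΔCt from treated ΔCt to get ΔΔCt.
5. Test the eight ΔΔCt values against zero. Report the fold change as 2^(−mean ΔΔCt), with its confidence interval. A value below one indicates suppression.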